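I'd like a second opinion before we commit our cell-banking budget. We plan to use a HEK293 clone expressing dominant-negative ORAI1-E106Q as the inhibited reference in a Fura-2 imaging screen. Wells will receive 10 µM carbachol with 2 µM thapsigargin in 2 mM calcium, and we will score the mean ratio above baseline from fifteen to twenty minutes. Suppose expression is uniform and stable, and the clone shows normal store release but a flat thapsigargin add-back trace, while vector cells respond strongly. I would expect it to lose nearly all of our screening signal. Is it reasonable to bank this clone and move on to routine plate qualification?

Your validation uses thapsigargin alone, while the screen adds carbachol, so what matters is whether carbachol opens a calcium route that E106Q leaves working. HEK293 cells have muscarinic receptors coupled to phospholipase C, and the resulting diacylglycerol can activate TRPC channels. That would worry me in cells overexpressing TRPC3 or TRPC6, but native entry of this kind is generally small beside the store-operated response. Arachidonate-regulated entry is another candidate, but it also depends on ORAI1. ORAI2 and ORAI3 are unlikely to provide an escape, since the mutant subunit assembles with them and suppresses them too.

Carbachol will certainly release stored calcium in your clone. With SERCA blocked, however, the stores cannot refill to sustain oscillations, and plasma membrane pumps should clear that transient within several minutes. By fifteen to twenty minutes, an elevated ratio should mostly reflect continuing influx, which is what the clone lacks.

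Could the flat add-back trace be misleading? Poor dye loading, dead cells or inactive thapsigargin could each flatten it, but normal store release and a strong vector response argue against all three. A depolarized clone would take up less calcium, though that would hardly abolish entry by itself. Faster extrusion could conceal a little residual influx, but it would do so in the screen as well. Uniform, stable expression removes the concern about a responding subpopulation. Some late ratio drift from dye leakage or bleaching is possible, but it should be small against the vector plateau, and ordinary plate qualification will show it.

I therefore expect, with good confidence, that the clone will keep its early calcium transient and lose nearly all of the signal you score. Bank it and move on to routine plate qualification.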